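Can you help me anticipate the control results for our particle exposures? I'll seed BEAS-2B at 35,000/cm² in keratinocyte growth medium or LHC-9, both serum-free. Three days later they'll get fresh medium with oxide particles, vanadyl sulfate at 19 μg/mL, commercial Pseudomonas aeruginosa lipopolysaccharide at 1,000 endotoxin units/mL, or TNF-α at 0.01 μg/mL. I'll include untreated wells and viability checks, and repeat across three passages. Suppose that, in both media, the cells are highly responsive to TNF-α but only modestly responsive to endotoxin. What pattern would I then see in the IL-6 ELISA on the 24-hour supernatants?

I'd start with the doses. TNF-α at 0.01 μg/mL is 10 ng/mL, a strong stimulus, and 24 hours gives IL-6 ample time to accumulate in responsive cells.

Could an unusually weak lipopolysaccharide preparation make the cells look less responsive than they are? Pseudomonas lipid A can stimulate human TLR4 less well than E. coli lipid A, and endotoxin units don't translate exactly into cellular potency. Still, you are dosing by activity, and 1,000 units/mL corresponds to roughly 100 ng/mL of reference endotoxin. Even a preparation ten to a hundred times weaker should stimulate sensitive cells such as monocytes. I find a modest response more readily explained by limited receptor machinery in BEAS-2B and the absence of serum-derived soluble CD14 and LPS-binding protein, so I wouldn't change the prediction.

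In both media, I'd expect low baseline IL-6 in untreated wells, a small rise with lipopolysaccharide, and a much larger rise with TNF-α. As rough guesses, that means 1.5 to 3 times baseline for endotoxin and around tenfold or more for TNF-α, whose supernatants may need diluting. Absolute concentrations may differ between media, so I'd compare each treatment with untreated wells in the same medium.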